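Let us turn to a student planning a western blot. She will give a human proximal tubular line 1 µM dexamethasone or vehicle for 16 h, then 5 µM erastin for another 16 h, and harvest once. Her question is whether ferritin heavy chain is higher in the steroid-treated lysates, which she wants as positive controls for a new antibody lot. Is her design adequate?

You may remember that these drugs can make timing treacherous. In one such tubular line, the steroid leaves more cells dead than vehicle does at 16 h of erastin, and fewer at 24 h. Anyone asking whether it protects has to count deaths early and late.

But look at what she is measuring. She wants the abundance of a protein in the lysates she will actually use, and she is drawing no conclusion about survival. Besides, in the line where death reverses, ferritin is raised during both the sensitized and the protected phase. That makes it useless for telling the phases apart, and perfectly convenient for her. A second harvest would not change what is in her tubes.

So she does an ordinary blot. She rinses and lyses both groups together, loads equal protein, and probes with the trusted antibody lot alongside the new one. She normalizes to a total protein stain and compares steroid with vehicle within the linear range of detection. Her single harvest is enough, and she should go ahead with it.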